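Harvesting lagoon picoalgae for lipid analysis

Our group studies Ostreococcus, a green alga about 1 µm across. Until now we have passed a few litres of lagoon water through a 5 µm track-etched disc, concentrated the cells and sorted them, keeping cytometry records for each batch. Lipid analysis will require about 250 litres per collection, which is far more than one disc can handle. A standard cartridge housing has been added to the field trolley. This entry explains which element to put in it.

Begin with a 35 µm pleated polypropylene element, and adopt it only after measuring recovery.

1. Resist choosing 5–20 µm on the basis of cell size. Fibres catch cells much smaller than their rating, and even pleated 20 µm media can cost a third of the harvest.
2. Dilute an Ostreococcus culture in seawater medium. The 35 µm suggestion rests on limited evidence from a cyanobacterium, so it needs checking with our alga.
3. Pump replicate batches through the full trolley at field flow, using the element and the disc in turn. This exposes both to the same downstream losses.
4. Count by cytometry and calculate recovery as cells out divided by cells in. Use concentration × volume for each, because concentrating changes the volume.
5. Divide element recovery by disc recovery to isolate the element's effect. Accept about one, and move coarser after a clear shortfall.
6. Repeat with 250 litres from the lagoon before ordering a case, as debris may change what passes.
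7. Sort before extracting, because larger algae will also get through and contribute lipids.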